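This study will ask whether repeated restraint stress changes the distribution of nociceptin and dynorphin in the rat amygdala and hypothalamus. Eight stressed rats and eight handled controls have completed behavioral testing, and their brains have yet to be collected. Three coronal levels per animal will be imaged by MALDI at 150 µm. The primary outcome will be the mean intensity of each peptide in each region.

Each fresh brain will enter a 95 °C conductive heat stabilizer at a constant delay, within one minute of decapitation, and will be frozen for −80 °C storage only after the full cycle. Snap-freezing alone merely pauses peptidases and could leave nociceptin undetectable in both groups. Heating inactivates them permanently, at the cost of minor deformation that our resolution tolerates. We anticipate severalfold stronger signals for many intact peptides. Because supporting evidence is limited, a pilot against snap-frozen brains must first show that parent peptides increase while their fragments decrease.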